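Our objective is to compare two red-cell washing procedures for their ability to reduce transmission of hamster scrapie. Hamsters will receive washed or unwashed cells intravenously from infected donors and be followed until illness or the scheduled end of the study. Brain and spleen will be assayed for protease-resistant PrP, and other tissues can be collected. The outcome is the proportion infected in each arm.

Negative blots will not be sufficient to classify a hamster as uninfected. With vCJD blood in mice and macaques, they miss over half of sick recipients, some of which carry prions. This has not been established for hamster scrapie, so we will test for it here.

All animals, including healthy survivors and age-matched recipients of uninfected hamster cells, will have neurological scoring and PrP immunohistochemistry of brain and cervical, thoracic and lumbar cord. A reader unaware of allocation will grade vacuolation by region and level, since disease may lack stainable PrP. Changes equally present in controls will point to age, transfusion or artefact.

Unexplained signs or lesions without abnormal PrP will define a suspected case. After excluding other causes, we will bioassay frozen tissue from a subset and assess those recipients identically. A negative RT-QuIC will not remove a case, because amplification misses infectious tissue in macaques.

Each arm's rate will be calculated with and without spinal-only, symptom-free and suspected cases. If the ranking of procedures changes between counts, we will report the comparison as unresolved.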